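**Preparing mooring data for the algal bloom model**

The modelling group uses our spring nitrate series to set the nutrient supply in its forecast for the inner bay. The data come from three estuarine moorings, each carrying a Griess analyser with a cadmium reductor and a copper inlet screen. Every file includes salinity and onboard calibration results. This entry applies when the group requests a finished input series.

1. Hold back copper-screened records, because they may be 20–90% low and understate the nutrient supply. Cu(I) probably decomposes the diazonium intermediate before colour develops.
2. Measure replicate fresh bay samples through screened and all-plastic inlets, matching field salinities and standing times. Clean standards and Cu(II) spikes miss the interference, which apparently depends on natural thiols.
3. Compare the percentage bias, 100 × (screened/plastic − 1), with replicate scatter to distinguish loss from noise.
4. Replace affected records with bottle or plastic-inlet measurements, because salinity-dependent losses defeat a constant adjustment.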